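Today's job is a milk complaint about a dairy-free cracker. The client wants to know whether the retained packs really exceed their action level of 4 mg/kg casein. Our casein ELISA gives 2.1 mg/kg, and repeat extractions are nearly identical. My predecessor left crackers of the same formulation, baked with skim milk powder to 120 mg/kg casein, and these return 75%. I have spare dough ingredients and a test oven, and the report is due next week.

It is tempting to write 2.1/0.75 = 2.8 and close the case, but that assumes recovery stays constant over a thirtyfold range. For egg in baked goods, it can drop by about half between high and trace levels while the repeats still look excellent. I do not know whether casein does the same, so I cannot borrow an egg factor. I can ask what would reverse my verdict: 2.1/4 means any recovery under about 53%. I cannot rule that out, so the stock should be held.

I will dilute milk powder into flour and bake crackers at 0, 2, 4, 8 and 20 mg/kg casein, weighing them afterwards to get true concentrations. Spiking finished crumbs would skip the heating. Then I will extract every level several times with the retained packs and divide each mean by its true value. If recovery is flat there, one factor will do. Otherwise, I will interpolate between the references reading just above and below 2.1. To clear the packs, I need them to read under a fresh, independent 4 mg/kg bake by more than my uncertainty.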